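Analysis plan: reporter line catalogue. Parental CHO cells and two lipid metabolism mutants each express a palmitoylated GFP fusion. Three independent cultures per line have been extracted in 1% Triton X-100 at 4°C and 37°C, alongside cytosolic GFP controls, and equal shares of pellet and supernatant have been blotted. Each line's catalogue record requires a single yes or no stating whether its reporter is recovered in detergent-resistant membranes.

Score each line from its own pair of extractions, entering "yes" when the reporter pellets at 4°C and dissolves at 37°C. Use background-subtracted bands to calculate pellet/soluble ratios, and require the pattern to agree across cultures. Enter "no" when the reporter is soluble at both temperatures.

Withhold a call if the reporter remains insoluble when warm, since aggregates or cytoskeletal attachment would invalidate the test. Repeat any preparation whose cytosolic GFP sediments, as this suggests unbroken cells or carryover. Verify by microscopy that the fusion reaches membranes.

No further extraction condition is planned. A third temperature, near 20°C, matters when the aim is to compare strength of association, because strong and weak association can look identical at both extremes. The catalogue asks only for membership within each line, which the standard pair establishes.

Records will state the detergent and temperatures used. Two positive entries will carry no claim that association is equally strong, and none will be presented as direct evidence of rafts in intact cells.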